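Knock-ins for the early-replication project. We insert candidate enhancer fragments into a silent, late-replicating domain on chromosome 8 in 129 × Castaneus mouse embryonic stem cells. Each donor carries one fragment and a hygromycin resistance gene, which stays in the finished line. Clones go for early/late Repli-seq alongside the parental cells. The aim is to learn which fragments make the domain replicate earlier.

A quick comparison with parental cells can credit the fragment with a shift caused by the marker. Mouse PGK can itself advance a late domain, and CAG more so, probably through transcriptional elongation.

1. Drive resistance with human PGK, which rarely alters timing when its transcript is short. Confirm the species by sequencing, because maps often say only "PGK".
2. Keep the transcript around 2 kb, terminated and facing away from long genes. Even human PGK can advance timing through a long transcript.
3. Target one allele, leaving the homolog as a reference, and make a marker-only line at the same site.
4. Calculate allelic log2(early/late) in 50-kb bins with biological replicates. Subtract the parental allele difference from edited minus homolog, since homologs can differ naturally. Test bins and the domain average.
5. Require the marker-only line to stay within replicate variation, because direct promoter comparisons are scarce. Confirm important nulls with multi-fraction Repli-seq.
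6. Check readthrough by allele-resolved nascent RNA sequencing. Excise the marker if its control shifts or a fragment raises transcription.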